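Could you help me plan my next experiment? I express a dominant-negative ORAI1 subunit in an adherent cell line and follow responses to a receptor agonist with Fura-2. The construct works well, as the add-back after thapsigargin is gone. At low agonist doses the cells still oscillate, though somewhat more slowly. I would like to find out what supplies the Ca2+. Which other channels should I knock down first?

Hold off on the knockdowns, because the supplier may still be ORAI. Your add-back shows that entry is too small for Fura-2 to see, but that much can apparently sustain spiking. Cell type matters too: with ORAI1-E106Q, HEK293 cells may carry on while HSG salivary cells mostly stop. The hidden influx is an inference from carbachol-stimulated HEK293 cells, so check it in your system.

First, establish what your agonist response looks like with no entry. Use an ORAI triple knockout if you can, or otherwise control cells in 5 µM Gd3+. Image these alongside untreated controls and your mutant in 2 mM Ca2+, choosing a dose at which most controls oscillate. Compare frequency as well as the proportions of oscillating, plateau and nonresponding cells.

Next, add 5 µM Gd3+ to the spiking mutant cells. If they stop and the reference also runs down, incomplete block is the likeliest answer. Repeat with 1 mM Gd3+, which also prevents extrusion, and take restored oscillations as evidence of intact release and reuptake. I would look beyond ORAI mainly if triple knockouts kept oscillating.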